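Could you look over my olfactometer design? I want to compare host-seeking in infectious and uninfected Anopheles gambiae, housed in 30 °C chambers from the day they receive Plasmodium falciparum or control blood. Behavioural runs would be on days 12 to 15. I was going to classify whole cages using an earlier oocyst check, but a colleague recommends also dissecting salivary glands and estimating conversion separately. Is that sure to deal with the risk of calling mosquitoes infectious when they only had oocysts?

Yes. Scoring glands shows which mosquitoes actually carry sporozoites there, so oocyst-only infections no longer get counted as infectious. The risk is real: in one laboratory pairing of your species, continuous 30 °C leaves only about one in seven oocyst-positive survivors with gland sporozoites, whereas almost all get them at moderate temperatures. A cage labelled infectious could consist mostly of mosquitoes that aren't, diluting any behavioural difference.

Begin with a pilot feed split between 25 and 30 °C. Examine about 50 midguts per group just before oocysts burst. Then score glands from about 50 mosquitoes on each of days 12 and 15 in the hot group, and a few days later in the cooler one. Continue if prevalence is still increasing. If only the hot group plateaus well short of its oocyst prevalence, its gland-to-oocyst ratio is your conversion.

Use your own ratio for planning, as your strains may differ. Divide the number of infectious females needed by oocyst prevalence × conversion × survival to get the number to feed.

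In the main experiment, dissect every exposed female after her run, and compare the gland-positive ones with the controls, keeping exposed negatives as a third group.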